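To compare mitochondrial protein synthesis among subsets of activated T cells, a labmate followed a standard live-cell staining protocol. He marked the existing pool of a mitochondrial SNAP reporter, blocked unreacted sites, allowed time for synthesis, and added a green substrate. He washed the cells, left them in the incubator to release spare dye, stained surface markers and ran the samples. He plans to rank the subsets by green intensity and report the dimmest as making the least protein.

Measure synthesis as soon as the dye has been washed off, and treat any further time at 37°C as a degradation chase. In the incubator, mitophagy keeps sending labeled protein to lysosomes, where it is broken down and acid can quench the dye. Signal can fall within 30 to 60 minutes, with a distinct dim population by about two hours. Cells with the least old label fade fastest, so his ranking may reflect turnover however evenly he timed the tubes.

The repeat should run as follows.

1. Label old protein, block and allow synthesis as before. Apply 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, including tag-negative and freshly blocked controls.
2. Promptly give two or three cold washes, centrifuging for five minutes at 4°C.
3. Put one portion on ice and acquire it immediately. Keep essential surface staining short and cold.
4. Give the other portions 20 nM bafilomycin A or vehicle straight after labeling, and read them after 30, 60 and 120 minutes at 37°C. Include two hours with 1 µM CCCP as a positive control for loss.
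5. Gate on division number and old-label brightness. Calculate S(t) by subtracting the time-matched tag-negative median from each subset median. Rank synthesis by S(0), and report retention as S(t)/S(0).
6. Verify that the initial signal is clearly above both controls. If it is not, use extra washes or less dye. Should a warm rest prove unavoidable, choose the shortest that clears background and confirm similar retention across subsets.

Dim cells indicate clearance if they arise only during the chase and become fewer with bafilomycin, which may slow loss without stopping it.

Even S(0) carries the effects of earlier turnover, and the assay cannot tell quenching from destruction. Support comes from OMP25-SNAP in recently activated mouse CD8+ T cells, and the cold handling rests on reasoning. With another system, he should run the time course first and keep his usual washout if specific signal holds steady.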